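What does a missing colony prove? Fungal cell fusion is often scored by counting colonies with both parents' drug resistances. Yet in a species whose nuclei merge early, mutants defective in that merger fuse normally and give few colonies, probably because the fused cells stall or die.

Yeast DNA repair can likewise be scored by growth, once repair rebuilds a nutritional gene. Some mutants rebuild it correctly and, for unknown reasons, still fail on selective plates. Both tests demand a second achievement and blame its absence on the first.

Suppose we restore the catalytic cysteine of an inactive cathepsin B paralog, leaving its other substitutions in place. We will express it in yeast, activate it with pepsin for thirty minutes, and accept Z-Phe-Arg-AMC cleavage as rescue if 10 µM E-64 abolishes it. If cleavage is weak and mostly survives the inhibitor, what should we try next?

This criterion also demands a second achievement, and anything capable of only the first will be scored as a failure. Cleavage corresponds to fusion or repair, and inhibitor binding to colony growth. The remaining substitutions might separate the two, leading us to abandon a working enzyme.

A restored paralog can indeed cut substrates while resisting E-64 and escaping the labeling probe DCG-04. The evidence comes from one protein, and its resistance is unexplained. It can also digest itself quickly, which the colony examples would never predict, so the timing must change along with the criterion.

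Prepare the mutant and its inactive parent identically. Activate with immobilized pepsin at pH 4 and room temperature, sampling closely through the first five minutes. Add 10 µM pepstatin A, spin out the beads, and assay at once. Check on a gel that the parent was processed and survived. Accept rescue, even with poor inhibition, if cleavage reproducibly rises with processing and enzyme concentration while the parent and a pepsin-only mock stay at background.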